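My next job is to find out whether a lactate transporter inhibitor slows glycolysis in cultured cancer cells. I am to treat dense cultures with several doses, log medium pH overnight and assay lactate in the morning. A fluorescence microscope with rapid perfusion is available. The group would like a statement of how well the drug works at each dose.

Lactate output depends on both permeability and driving force, so one can fall while the other makes up for it. That may be why glycolytic pancreatic cultures barely lose output under partial inhibition. Other labs see lasting reductions in breast cancer and osteosarcoma cells, so I must check ours.

For output, I'll sum each medium pH decrement times buffering capacity, compare entire curves and confirm with the lactate assay.

That alone can't show whether the drug hit its target. I'll also equilibrate pH-dye-loaded cells in 30 mM lactate for five minutes and switch to lactate-free solution in 25 milliseconds, keeping drug present. Initial pH slope times intrinsic buffering capacity, divided by the product of internal proton and lactate concentrations, gives permeability. Internal lactate is 30 mM × 10^(intracellular pH − loading pH). I'll repeat this next morning in case another isoform appears.

Each dose needs an intracellular pH reading, since acidification slows glycolysis. Lower output also calls for cell counts and a pH-matched L-lactate challenge.

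Where permeability stays low and output holds, I'll report a working inhibitor that leaves glycolysis running.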